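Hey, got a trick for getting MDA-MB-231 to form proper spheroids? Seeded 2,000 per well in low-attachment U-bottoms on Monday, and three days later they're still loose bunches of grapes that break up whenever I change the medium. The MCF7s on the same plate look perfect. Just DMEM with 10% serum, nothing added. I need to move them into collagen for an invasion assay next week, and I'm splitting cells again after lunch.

Add Matrigel when you reseed after lunch. Unlike MCF7, MDA-MB-231 lack E-cadherin and need matrix to compact.

- Thaw an aliquot on ice now. Geltrex or Cultrex BME also works.
- Mix it into cold cell suspension at 2.5% v/v using chilled tips, keeping 2,000 cells in 100 µL per well.
- Spin at 300 g for 5 minutes, ideally cold, then skip medium changes. Expect tight spheroids in two to three days.

Include a few wells at 5% in case your lot is weak. If you have no basement membrane extract, try collagen I at roughly 10 to 30 µg/mL.

Transfer with wide-bore tips rinsed in medium, ideally on day three or four. Test one spheroid first, and if it survives gentle pipetting, they're ready for collagen.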